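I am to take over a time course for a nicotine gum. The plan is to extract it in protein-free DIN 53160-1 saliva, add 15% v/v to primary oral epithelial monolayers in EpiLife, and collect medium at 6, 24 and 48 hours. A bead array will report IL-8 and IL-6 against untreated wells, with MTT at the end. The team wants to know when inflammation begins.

My curve could end up tracing the saliva. By 24 hours, 5–20% of this recipe alone lifts IL-8 in these cultures, dose by dose, to around 15-fold at most. IL-6 climbs too. MTT stays normal, so it won't warn me. The pattern at 6 and 48 hours is unsettled, which means each harvest needs its own blank.

Before using any gum, I'll run 5, 10, 15 and 20% saliva against plain medium and read both cytokines at all three times. I'll include a known inducer with and without saliva, since a quiet blank means little if the cells can't respond.

I'd rather move to EpiOral, where saliva gives no consistent IL-8 increase. Full-thickness tissue loses IL-6 with either recipe, so partial-thickness ORL-200 with protein-free saliva is my first candidate. Its pilot needs 20–100% applied apically, plus buffer and air-exposed inserts.

I'll order ORL-200, pick recipe, percentage and model from both pilots, and define onset as the first time that gum extract clearly exceeds its equally concentrated, time-matched blank.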